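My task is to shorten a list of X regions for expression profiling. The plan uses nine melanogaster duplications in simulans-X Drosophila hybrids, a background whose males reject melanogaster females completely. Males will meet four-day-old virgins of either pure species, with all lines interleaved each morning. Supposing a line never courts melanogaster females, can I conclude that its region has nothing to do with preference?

Day-to-day variation is the obvious worry, but interleaving handles that. I'm more bothered by inferring no change from a response that is already maximal, since a fraction of the usual drive might sustain it. Bacterial sensor kinases come to mind: badly weakened mutants can still control a reporter fully, so useful residues get labelled dispensable.

Here, leftover aversion could sustain refusal, probably because the female offers several redundant cues. I'd be dropping a region merely for being insufficient alone.

I'll ask for F1 hybrid females as an intermediate target, with each line divided equally between them and simulans females. Carriers court much less than duplication-free males, so I'll compare targets within lines and prioritise those favouring F1. The rest stay listed as "no effect detected", since duplications also miss recessive donor alleles.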